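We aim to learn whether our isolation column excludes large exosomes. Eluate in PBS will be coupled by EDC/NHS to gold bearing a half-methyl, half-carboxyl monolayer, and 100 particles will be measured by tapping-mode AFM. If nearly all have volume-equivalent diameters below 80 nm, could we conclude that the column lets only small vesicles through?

Review. The proposal infers absence from what remains on a capture surface. When specimens are easily damaged, the surface acts as a second selection, and its losses get blamed on the first.

This monolayer probably draws membranes flat, and it yields about half the proper volume-equivalent diameter, possibly through rupture or selective capture. Vesicles well above 100 nm could be leaving your column while you conclude that it removes them.

Converting volumes to diameters cannot repair that loss. Mount the eluate on poly-L-lysine/glutaraldehyde mica, which despite the polycation captures more exosomes and keeps them taller. Use 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then sample, for 30 minutes each with PBS rinses. Since evidence for this ranking is sparse, also examine the input and eluate by electron microscopy, and claim a cutoff only if the large vesicles disappear there too.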